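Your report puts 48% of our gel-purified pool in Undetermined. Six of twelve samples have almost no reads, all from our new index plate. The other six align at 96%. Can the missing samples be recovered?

Very likely, yes. Half your samples are missing and about half the reads are Undetermined, so those libraries probably sequenced well but don't match the sample sheet. My best bet is that the new plate's i5 indexes were entered in the wrong orientation.

Compare the top unknown barcodes in the demultiplexing report (Top_Unknown_Barcodes.csv in BCL Convert) with the plate's index list, looking for six abundant pairs. If i7 matches and i5 is reverse complemented, flip i5 for those six samples only. If the pairs belong to other wells or another set, correct the entries using your bench record, checking for a rotated plate. If only the first eight bases match, the plates may have different index lengths, so demultiplex them separately with the appropriate cycles masked.

Then ask the facility to rerun demultiplexing from the original run folder, and ask soon, before it is deleted. Undetermined should fall to a few percent plus any PhiX. If the folder is gone, you can usually split the Undetermined FASTQ using the indexes in its headers.

If the unknown indexes are mostly Gs or Ns, align a few thousand of those reads. Hits to your organism suggest that the index reads failed, while mostly PhiX suggests that the six libraries barely clustered. Either way, check primer compatibility, quantify those libraries by qPCR and resequence, reindexing if needed.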